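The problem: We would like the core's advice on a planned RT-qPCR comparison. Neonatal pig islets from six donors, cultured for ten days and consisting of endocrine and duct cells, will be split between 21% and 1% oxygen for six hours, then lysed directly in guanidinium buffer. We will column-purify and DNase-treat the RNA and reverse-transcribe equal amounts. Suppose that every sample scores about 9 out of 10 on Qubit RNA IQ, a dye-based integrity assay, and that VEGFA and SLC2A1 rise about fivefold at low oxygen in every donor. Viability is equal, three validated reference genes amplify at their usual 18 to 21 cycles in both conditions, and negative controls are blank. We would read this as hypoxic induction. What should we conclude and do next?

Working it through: What could raise both transcripts fivefold in every donor if low oxygen were not inducing them? Pancreatic material makes me think first of RNase. I know that Qubit RNA IQ reports dye binding to large or structured RNA versus small fragments, so a score of 9 is not the same as an electrophoretic trace. Could it be hiding degradation? These are ten-day cultures of endocrine and duct cells, though, without the acinar bulk that makes pancreas troublesome, and they go straight into guanidinium. More tellingly, three references amplify at their usual cycles in both arms. Damage would have to spare those while selectively removing both targets from the 21% samples six times over. I don't believe that, and another integrity assay would not change my reading.

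A falling denominator could mimic induction, since hypoxia shifts some housekeeping genes. But a fivefold artefact needs a shift of about 2.3 cycles, and the validated references are steady with equal RNA input. That also argues against unequal reverse transcription or inhibitors. Genomic DNA and carryover fit poorly with DNase treatment and blank negatives.

Might the cell mixture change instead? Each donor supplies both arms, viability is equal, and six hours is far too short for one population to overgrow another. Islet cores may already be somewhat hypoxic at 21%, but that would tend to shrink the contrast. Reoxygenation during harvest should likewise weaken it, and direct lysis leaves little opportunity.

I am left with the meaning of the claim. VEGFA and SLC2A1 are familiar HIF targets, and this size and timing fit their known behaviour. The measurement does not separate transcription from message stabilisation, or assign the response to endocrine cells, but the group is claiming neither.

I am very confident in their interpretation. I would tell them to run the comparison as designed, analyse the paired normalised cycle differences with donor as the unit, and, given these results, report hypoxic induction of both transcripts in neonatal pig islet cultures. No additional control is needed.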